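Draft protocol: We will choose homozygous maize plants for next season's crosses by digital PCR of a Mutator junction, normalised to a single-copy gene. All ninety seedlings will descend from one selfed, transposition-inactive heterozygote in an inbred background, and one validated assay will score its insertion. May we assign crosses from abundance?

Comments: Inferring genotype from amplified signal is risky when templates differ, since some are recovered poorly. A primer-site variant can make a copy-number assay read one copy short. In pooled transposon screens, junction yields differ enough to swamp genotype, probably because of their repeats and flanks, so calls rest on row and column agreement from either end.

That distortion requires different sequences. Every copy here descends from the same junction, with identical primer sites and flank, so abundance does report dosage. Proceed as drafted.

1. Run the seedlings with the usual controls.
2. Divide junction copies by reference copies.
3. Read ratios near 0, 0.5 and 1 as noncarrier, heterozygote and homozygote, and assign the crosses.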